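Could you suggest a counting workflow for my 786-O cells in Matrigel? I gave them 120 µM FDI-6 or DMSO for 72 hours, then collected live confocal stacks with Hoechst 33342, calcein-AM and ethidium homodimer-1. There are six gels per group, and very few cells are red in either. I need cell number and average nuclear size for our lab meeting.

Define each cell from its calcein outline, without requiring a nucleus inside. At high FDI-6 doses, perhaps half the cells may lack Hoechst signal while remaining ethidium-negative, so counting nuclei would exaggerate cell loss. That proportion is not well established, so check your full stacks by eye.

Add the red cells, then segment DNA separately and assign every piece to its body. Report total cells per gel and the percentages with intact, fragmented and undetectable nuclei. Leave nuclear size blank for the last group, and show its percentage beside your size average.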